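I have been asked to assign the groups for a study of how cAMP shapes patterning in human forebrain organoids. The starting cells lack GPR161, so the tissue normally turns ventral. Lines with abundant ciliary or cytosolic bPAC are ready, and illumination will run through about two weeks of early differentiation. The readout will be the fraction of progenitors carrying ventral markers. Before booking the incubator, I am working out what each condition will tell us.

The usual design makes illuminated cytosolic bPAC the negative control, which assumes that cAMP made outside cilia leaves Hedgehog signalling alone. At this strength and duration, I should expect it to dorsalise the tissue, as ciliary bPAC and forskolin do. I will therefore list both lit bPAC lines as treatments, pair each with dark siblings, and use the illuminated parental mutant as my ventral reference. This expectation rests on little direct evidence, so I will measure each line's dark-to-light change. I will call the cytosolic condition inactive only if that is demonstrated under our exact regimen.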